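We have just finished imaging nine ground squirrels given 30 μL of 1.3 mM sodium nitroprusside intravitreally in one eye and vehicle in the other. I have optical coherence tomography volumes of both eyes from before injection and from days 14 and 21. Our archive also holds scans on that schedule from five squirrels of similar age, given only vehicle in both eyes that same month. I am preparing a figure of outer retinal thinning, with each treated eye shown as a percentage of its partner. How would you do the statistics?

Each of those percentages arises from two retinas in an animal exposed to nitroprusside, and at your dose both can be injured. Any thinning in the partner pulls the figure toward 100%, concealing drug damage. Your five archived animals are therefore the controls to use.

Register all follow-up volumes to their own baselines. Have a masked reader measure several locations and mark disrupted outer bands and lesion boundaries, because the damage comes in patches. At each visit, calculate loss per eye as 1 − thickness/preinjection thickness.

Plot three groups: nitroprusside eyes, their partners, and archived animals with their two eyes averaged. Subtract the archived mean from each of the other means, and give confidence intervals based on animals. The first difference estimates the drug effect, and the second estimates injury to the opposite eye. Keep nonresponders in, and state how many eyes in each group had lesions.

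Mention that the controls were not randomized. Injury to the partner is only thinly documented and does not always occur, so let your scans establish its extent.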